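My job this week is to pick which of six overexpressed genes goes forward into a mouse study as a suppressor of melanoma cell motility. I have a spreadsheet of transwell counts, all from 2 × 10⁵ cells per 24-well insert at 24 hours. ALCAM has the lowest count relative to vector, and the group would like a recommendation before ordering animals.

My recommendation depends on whether a low count means slow cells. ALCAM is a cell-cell adhesion molecule, and that seeding number roughly fills the membrane. Over a day, those cells may have bound each other and stayed on top. I could end up nominating a gene that actually speeds up single cells, and nothing in the spreadsheet would tell me.

Before ranking, I'll rerun the candidates and vector at 2 × 10⁴ per insert, with 2 × 10⁵ in parallel. I'll sample 4, 8 and 16 hours, keeping under the doubling time, and view the tops before swabbing. The ranking will come from the earliest countable time at which the sparse cells are still mostly unclustered. Where counts are thin, I'll score full membranes and add inserts.

Each gene gets a separate ratio to vector at each density, with times matched. Dense assays do not always mislead, so ALCAM may hold up. If it lowers migration in both conditions, it stays a candidate. If it does so only when crowded, I'll report both results and choose from the sparse ranking. The animal order should wait until then.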